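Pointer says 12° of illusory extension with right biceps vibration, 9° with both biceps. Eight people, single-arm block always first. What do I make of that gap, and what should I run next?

If the forearms were parallel, the gap may well be real. Vibrating the other biceps can take 2 to 3° off the illusion, probably because the brain compares spindle signals from aligned arms. But bilateral vibration always came second, so adaptation or baseline drift could also cost 3°.

- First check frequency and amplitude with one and both vibrators running while strapped on, since a shared supply can sag.
- Look at your existing trials. A decline through the first block suggests order, while a sudden step suggests hardware or a bilateral effect.
- Then run right-only and bilateral trials with the left forearm either parallel or rotated outward 90° at the same elevation, in balanced, random order, about eight each, with two-minute rests. Rotation should largely remove an interaction between the arms. Precede each trial with the same brief conditioning contraction and a baseline report. Plan on roughly 16 to 24 people if the paired differences have an SD of 4 to 5°, and about twice that to detect a 2° change with posture.

If the gap survives, add left-side vibration over a bony site to separate distraction from spindle input.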